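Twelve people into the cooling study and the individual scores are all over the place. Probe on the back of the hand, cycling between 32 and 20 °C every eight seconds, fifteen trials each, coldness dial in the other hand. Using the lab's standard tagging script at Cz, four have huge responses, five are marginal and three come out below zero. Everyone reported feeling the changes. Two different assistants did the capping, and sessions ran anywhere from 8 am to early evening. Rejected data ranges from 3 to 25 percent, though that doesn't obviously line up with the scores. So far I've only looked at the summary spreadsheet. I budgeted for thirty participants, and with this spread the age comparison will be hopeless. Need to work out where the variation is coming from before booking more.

My best bet is that much of the spread is slow noise. Your tag is at 0.125 Hz, where sweat and electrode drift are large and often survive artefact rejection. Assuming the script subtracts neighbouring bins, negative scores just mean that no response was detected above that noise.

First, plot everyone's raw Cz trace, spectrum, average cycle and scalp map, then score odd and even trials separately. Disagreement between halves points to noise, while agreement suggests real differences or a repeatable artefact. I'd then check these in order.

1. Drift may be swamping the response. Look for wandering baselines and high neighbouring bins, and plot that noise against assistant and session time. Detrend, average trials before the Fourier transform, and try a central electrode cluster. In future, standardise capping, keep the room cool and let electrodes settle for ten minutes.

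2. The script may be built for faster tags. If it sums harmonics, rescore at 0.125 Hz alone. Rating such a slow cycle may add peaks at 0.25 and 0.375 Hz, so a sum could partly reflect how each person works the dial. The high-pass should be around 0.02 Hz or lower, epochs should contain whole cycles, and noise bins must exclude harmonics and the region near zero. Reject whole cycles or trials, because joining arbitrary fragments scrambles phase.

3. The huge responses may include dial movement, eye movement or skin potentials. Look for maps that peak frontally or opposite the dial hand. Bring back two high scorers for cooling without the dial, and for dial movement at constant temperature. Compare each frequency separately, treating even 0.125 Hz as provisional until then. Keep a harmonic only if it persists without the dial, and measure it in those runs. If movement explains the high scores, collect ratings in separate trials.

4. The effective cooling may differ, even though everyone felt it. Compare dial swings and probe temperature logs with the scores, then standardise pressure and starting skin temperature, and shift the probe between trials.

Hold bookings until one pipeline, chosen blind to age, gives a group response above zero at 0.125 Hz and split-half reliability of roughly 0.7 or better, then redo the power calculation. Fifteen per group only detects a difference of about one standard deviation. If reliability stays poor, double the trials or pilot a faster cycle.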